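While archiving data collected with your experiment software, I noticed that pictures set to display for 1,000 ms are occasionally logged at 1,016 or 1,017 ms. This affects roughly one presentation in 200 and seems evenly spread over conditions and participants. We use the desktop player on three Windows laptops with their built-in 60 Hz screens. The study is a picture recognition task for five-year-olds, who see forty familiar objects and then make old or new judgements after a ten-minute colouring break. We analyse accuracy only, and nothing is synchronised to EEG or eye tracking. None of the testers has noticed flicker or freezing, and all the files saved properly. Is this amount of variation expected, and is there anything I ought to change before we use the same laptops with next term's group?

Yes, that variation is expected, and you can use the same laptops and settings next term.

A 60 Hz screen redraws every 16.7 ms, so a 1,000 ms picture normally lasts 60 frames. Occasionally Windows is briefly busy when the picture is due to disappear, and it stays for one more frame. That gives 1,016.7 ms, which appears in the log as 1,016 or 1,017.

The affected pictures get 1.7% more viewing time. With forty pictures each, that amounts to about one child in five seeing a single picture for an extra sixtieth of a second. This will have no meaningful effect on recognition ten minutes later, particularly as it is spread evenly over conditions, so keep all the trials and analyse them as planned.

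Since you are archiving, leave the logged values as they are and add a note to save the next person wondering: "Pictures were presented for a nominal 1,000 ms on 60 Hz displays. Approximately 0.5% of presentations lasted one additional frame (about 17 ms), and no trials were excluded for this reason."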